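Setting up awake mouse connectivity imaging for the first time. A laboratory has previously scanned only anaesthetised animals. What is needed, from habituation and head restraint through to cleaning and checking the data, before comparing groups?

I'd use implanted headposts, gradual habituation and a pilot of four to six mice, since stress and motion are the main obstacles. Assuming you mean fMRI, this is a reasonable starting plan:

1. Get ethical approval for awake restraint, with stopping criteria for persistent struggling or weight loss.
2. Cement on an MRI-compatible headpost, such as PEEK, under anaesthesia with analgesia. Keep the cement thin and free of bubbles to limit dropout, check coil clearance, and allow one to two weeks for recovery.
3. Handle the mice for three to five days, then train them in a mock scanner for 10 to 14 days. Build from five minutes to the full session, with recorded EPI noise at realistic volume, ear protection and rewards.
4. Judge readiness by struggling, droppings, weight and ideally corticosterone, because a still mouse can be stressed.
5. Load without anaesthetic if possible. Otherwise, standardise brief isoflurane and wait at least 30 minutes. Record breathing and video, and reduce the heating you use for anaesthetised animals.
6. Start with gradient-echo EPI at a TR of 1 second, TE around 12 to 15 ms at 7 to 9.4 T, and 0.2 to 0.3 mm in-plane resolution. Collect 20 to 30 minutes, plus reversed phase-encoding images.
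7. Correct motion and distortion, register to the Allen atlas, regress motion and CSF signals, and filter at about 0.01 to 0.1 Hz. RABIES handles this well. Try censoring at 0.05 to 0.1 mm, and inspect carpet plots, as body movement distorts the field even with the head fixed.
8. Confirm strong bilateral somatosensory connectivity and a cingulate-retrosplenial network, with little correlation between the two.
9. Fix exclusion rules beforehand, interleave groups, compare motion and retained minutes, and treat the animal as the statistical unit.

Noninvasive holders avoid surgery but usually allow more movement. If one group habituates much worse, light medetomidine with isoflurane may give a fairer comparison, though it alters connectivity.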